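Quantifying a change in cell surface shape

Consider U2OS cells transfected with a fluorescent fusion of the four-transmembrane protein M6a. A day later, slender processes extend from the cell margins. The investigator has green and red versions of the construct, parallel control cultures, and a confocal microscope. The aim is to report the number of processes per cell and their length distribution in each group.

Most investigators would first fix every culture and trace a general membrane dye such as DiI-C18. However, DiI can fail to fill induced tubules, so the expressing cells are selectively scored as having fewer and shorter processes than they possess.

The fusion tag should define each tubule's extent. Trace it directly, using an identically tagged, non-tubulating surface membrane protein as the control. Where a shared stain is required, combine red constructs with NBD-C6-sphingomyelin, which fills tubules more completely. After 30–60 minutes in 4% paraformaldehyde, apply it at 5 µM in PBS for 1–3 hours at room temperature, then rinse gently without detergent.

Support for this dye choice is qualitative and confined to one protein. Accept a stain only when its independently traced counts and lengths match those of the tag within repeat-tracing error.

Preservation needs its own test, because fixation can shorten or remove processes in both channels at once. Record tag-channel counts and lengths in both groups while alive and again once fixed. A fall in either calls for rapid, gentle live measurement.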